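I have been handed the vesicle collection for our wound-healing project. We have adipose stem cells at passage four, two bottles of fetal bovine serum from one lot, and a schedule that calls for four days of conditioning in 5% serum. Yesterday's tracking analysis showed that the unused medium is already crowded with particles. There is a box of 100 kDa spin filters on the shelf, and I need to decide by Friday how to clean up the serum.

I should precipitate the serum with polyethylene glycol (PEG) and feed the cells the supernatant. The spin filters would give a clean blank, but they would also take nearly nine tenths of the protein and much of the growth factor activity. My cells could spend four days alive but barely dividing, and give me fewer vesicles. PEG clears particles about as well and leaves roughly four times as much protein.

For 80 mL of serum, I need 20 mL of sterile 50% w/v PEG 6000 to reach 10%. I will leave that overnight at 4°C, spin it at 1,500 × g for 30 minutes, sterile-filter the supernatant and use it at 5%.

That equals 4% original serum, so my growth control gets 4% untreated serum. I must count cells through day four, because dye exclusion would miss a stall. Subtracting the particles in identically processed cell-free medium will give me the yield.

The evidence for this recipe is narrow, and the effects of leftover PEG on vesicles are untested. Our scratch assays will therefore include both the cell-free preparation and PEG alone.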